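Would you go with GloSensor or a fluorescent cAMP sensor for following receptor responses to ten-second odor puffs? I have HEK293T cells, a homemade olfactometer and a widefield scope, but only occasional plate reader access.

I'd go with a fluorescent sensor, since you can record through each puff on your own scope. GloSensor typically reports over minutes and is too dim for most ordinary widefield cameras.

Green cADDis or G-Flamp1 will work with GFP filters. If you can collect two emission channels, an Epac FRET sensor is better at rejecting the focus shifts that puffs cause.

For a first attempt, I'd set it up this way:

- Cotransfect the sensor, Rho-tagged receptor and RTP1S in coated glass-bottom dishes, and image 24 to 48 hours later. Many receptors barely reach the HEK293T surface without RTP1S.
- Leave a thin, reproducible layer of buffer, and switch odor into a constant, humidified airstream to avoid drying and pressure jumps.
- Image at about 1 Hz with low illumination, recording a minute of baseline and allowing five to ten minutes between puffs. Leave out IBMX, which slows recovery.
- Include blank puffs and cells without receptor, then finish with 10 µM forskolin to check the sensor.

Expect cAMP to lag and outlast the puff. If you see nothing, pipette in a known agonist: a response points to vapor delivery, so try less buffer or longer puffs. GloSensor is the better choice for screening receptors and running dose responses, so spend your plate reader time finding the strongest pair to image.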